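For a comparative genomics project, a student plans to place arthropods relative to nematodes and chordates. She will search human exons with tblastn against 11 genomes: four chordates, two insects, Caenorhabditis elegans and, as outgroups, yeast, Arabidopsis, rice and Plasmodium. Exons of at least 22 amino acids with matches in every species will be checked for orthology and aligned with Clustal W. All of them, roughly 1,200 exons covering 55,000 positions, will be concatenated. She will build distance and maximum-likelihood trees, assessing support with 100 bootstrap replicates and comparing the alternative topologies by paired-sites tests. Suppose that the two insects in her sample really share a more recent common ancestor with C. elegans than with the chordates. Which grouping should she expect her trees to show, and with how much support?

I start by asking what differs among these lineages besides their ancestry. C. elegans proteins have generally evolved much faster than chordate proteins, and it is the only nematode here, so nothing subdivides its long branch. Yeast, the plants and Plasmodium also sit on very long branches. By comparison, the branch uniting insects and nematodes is short, leaving relatively few shared changes, many of which the nematode will have overwritten.

That makes me worry about the nematode being drawn towards the outgroups. To change the answer, chance matches between them, together with ancestral states retained by insects and chordates, need only outweigh that weak surviving signal. With this sampling, I think that is likely. Requiring matches in every species favours conserved exons, but it does not equalise rates among lineages, and constrained sites often alternate among a few amino acids, which encourages convergence. Maximum likelihood with rate variation helps, but ordinary models underestimate that kind of saturation, as do distance corrections.

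Would the error cancel over 55,000 positions? Random error would shrink, but this bias points the same way across many exons. Bootstrapping resamples the same biased columns, and paired-sites tests compare trees under the same inadequate model. Agreement between the two tree methods would therefore offer little reassurance.

I would expect her trees to group insects with chordates, with C. elegans outside them, even though that is wrong by assumption. Support will probably be high, roughly 95 to 100%, and the paired-sites tests may well reject the true tree. To expose the problem, she should add slower-evolving nematodes such as Trichinella and closer outgroups such as cnidarians or choanoflagellates, use a site-heterogeneous model, and check whether support for insects plus chordates falls as the fastest sites are removed.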